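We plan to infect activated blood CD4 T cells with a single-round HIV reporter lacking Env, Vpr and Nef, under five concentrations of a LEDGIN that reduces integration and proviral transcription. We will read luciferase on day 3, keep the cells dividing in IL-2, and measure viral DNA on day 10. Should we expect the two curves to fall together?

Best answer: Your readouts are separated by a week in which cells compete. Even a permanent genetic mark becomes scarcer if its carriers multiply more slowly than their neighbours. Gene editing with polyethylenimine offers an example: the edited share of a culture can slide over passages, probably because those cells absorbed the most toxic reagent.

Your permanent mark is the provirus, and the drag seems to come from expressing it. Untreated cultures therefore lose copies, while silenced ones at higher doses keep them. Expect luciferase to fall, but DNA to show too little inhibition, perhaps staying level or rising. You might then conclude that the drug only silences.

Expressing primary T cells appear to be outgrown even without those three genes, so waiting for unintegrated DNA to vanish is unsafe. Take DNA alongside luciferase around day 3, and run nested Alu-LTR qPCR normalized to a single-copy gene. Use that for the integration curve. Repeat on the same cultures around day 7 and divide by the early values. If the ratio increases with dose, treat later DNA counts as a measure of which proviruses lasted.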